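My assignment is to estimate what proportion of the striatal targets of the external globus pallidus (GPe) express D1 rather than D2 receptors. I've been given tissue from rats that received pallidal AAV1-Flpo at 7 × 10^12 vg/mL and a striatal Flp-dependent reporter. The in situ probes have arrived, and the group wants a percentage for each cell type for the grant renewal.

Scoring immediately could count neurons that project to GPe, since AAV1 also enters axons. This preparation seems to mark predominantly recipients despite that huge projection, but other groups' mixed results mean I must check ours.

I'll compare reporter cells with labeled GPe boutons, which favor matrix, and cells traced from GPe with FluoroGold, which don't. Using equal areas outlined by mu-opioid receptor staining, I'll compute matrix/(matrix + striosome) per rat. Assuming retrograde virus samples like FluoroGold and the reporter works equally in both compartments, contamination is at most roughly (1 − reporter fraction)/(1 − FluoroGold fraction). A bouton-like pattern and low ceiling justify typing these putative recipients.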